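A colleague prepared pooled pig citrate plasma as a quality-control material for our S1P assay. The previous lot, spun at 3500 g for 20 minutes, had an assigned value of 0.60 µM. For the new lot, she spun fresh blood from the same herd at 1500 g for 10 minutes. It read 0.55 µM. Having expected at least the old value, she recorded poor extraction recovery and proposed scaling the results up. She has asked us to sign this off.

The old lot spent 20 minutes at 3500 g while still whole blood. In human citrate plasma, that sort of treatment can lift S1P slightly above the level obtained with a moderate spin, possibly because crowded erythrocytes release some. Her expectation assumes that less spinning must leave more platelet S1P, yet 1500 g for 10 minutes may already remove most of it. A lower result therefore does not establish poor recovery, and scaling could bias every sample.

The effect has not appeared consistently across laboratories and cannot be taken for granted in pigs. She should check it as follows before we sign.

1. Draw fresh citrate blood from several pigs, divide each draw, and run both protocols immediately.
2. Count platelets before freezing, with settings suitable for pig blood. This matters most, since labs achieve different clearance for unexplained reasons. Only low counts in both preparations justify expecting the shorter spin to read lower.
3. If the moderate spin leaves many platelets, remake the lot with a second spin of the separated plasma at 15,000 g for 10 minutes, and use that procedure in the comparison.
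4. Assay the pairs together, with co-eluting deuterated S1P and calibrators in fatty-acid-free albumin. Confirm that citrate dilution was treated identically for both lots.
5. Take ln(new/old) for each pig. Exponentiate the mean and its confidence limits to obtain the protocol factor, then multiply 0.60 µM by it.
6. Compare 0.55 µM with that prediction, allowing for assay imprecision and biological differences between pools. If a shortfall remains, test recovery directly with spiked plasma.

If platelets are cleared and the paired factor accounts for the gap, she should withdraw the recovery note and assign the new lot its own value from replicate runs. Future lots should use one fixed spin, with the platelet count recorded alongside it.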